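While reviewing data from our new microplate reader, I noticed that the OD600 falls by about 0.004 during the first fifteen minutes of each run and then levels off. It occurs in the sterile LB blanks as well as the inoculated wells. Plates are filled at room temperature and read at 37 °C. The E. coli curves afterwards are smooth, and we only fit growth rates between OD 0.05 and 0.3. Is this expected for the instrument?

Yes, a dip that small is normal while a plate warms from room temperature to 37 °C. Warming slightly changes the optical properties of the medium and the meniscus, and any light mist on the lid clears as the temperature evens out. Since the sterile blanks do the same, it isn't coming from your cells.

It won't affect your growth rates, because it has finished before the cultures reach your fitting window. Just take the blank value from after the signal settles, or subtract the mean blank at each time point. Using the very first read as the baseline would leave an offset of 0.004, which is 8% of the signal at OD 0.05 and would slightly inflate the fitted rate.

If you ever need clean early readings, prewarm the medium and plate, or allow 15 minutes in the reader before the first measurement. Otherwise, carry on as you are.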